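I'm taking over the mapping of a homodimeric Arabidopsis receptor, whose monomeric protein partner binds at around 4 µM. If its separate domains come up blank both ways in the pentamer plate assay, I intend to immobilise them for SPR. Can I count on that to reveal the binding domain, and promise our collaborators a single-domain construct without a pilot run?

No, I can't. Near-intact binding by a plate-negative domain is known for just one receptor with a monomeric partner, and mine might really need two domains. SPR still comes before dimer engineering, since the plate could be hiding the right fragment.

My pilot will have the domains and intact ectodomain immobilised in equal molar amounts, a tag-only reference, and partner injected at 0.4 to 40 µM. I'll promise a particular domain once I see it bind saturably with about the same KD as the intact protein.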